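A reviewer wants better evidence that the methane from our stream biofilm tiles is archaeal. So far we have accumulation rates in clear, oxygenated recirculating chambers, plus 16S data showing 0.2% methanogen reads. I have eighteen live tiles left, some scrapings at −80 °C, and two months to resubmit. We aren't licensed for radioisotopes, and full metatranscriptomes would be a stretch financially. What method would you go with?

I'd run a BES inhibition experiment on the live tiles, backed by RT-qPCR for mcrA. Together they link the methane to active methanogens, which could plausibly occupy anoxic pockets even at 0.2% of reads.

Measure every tile's baseline rate, then assign six each to untreated controls, 10 mM sodium BES and a matching sodium chloride control, in independent chambers. Allow 24 to 48 hours for penetration and remeasure under your original conditions. Track oxygen to check that BES hasn't disturbed general metabolism, and include a methane-spiked blank for leaks. Add a dark period too, when anoxic pockets should expand.

Compare the BES effect in light and darkness, and report it as a net change. BES can stimulate methane production in oxygenated lake water, possibly through photosynthetic bacteria. If biofilms respond similarly, that could mask inhibition, so an unchanged or higher rate wouldn't rule out methanogens and you'd need the transcripts to judge.

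Flash-freeze scrapings immediately afterwards and quantify mcrA genes and transcripts, with no-RT controls. Sequence some product to confirm its identity. Use the untreated tiles as your evidence of expression, since BES blocks the enzyme and transcripts needn't fall. Start optimising extraction on the frozen scrapings now, as that is the likeliest delay.

A clear drop with BES plus mcrA transcripts should satisfy the reviewer. If the drop is small, try 2 to 3 days longer before concluding anything, then test whether methylphosphonate stimulates production in the salt controls, which would suggest a bacterial route. If RNA fails, inhibition plus mcrA gene abundance still makes a reasonable case.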